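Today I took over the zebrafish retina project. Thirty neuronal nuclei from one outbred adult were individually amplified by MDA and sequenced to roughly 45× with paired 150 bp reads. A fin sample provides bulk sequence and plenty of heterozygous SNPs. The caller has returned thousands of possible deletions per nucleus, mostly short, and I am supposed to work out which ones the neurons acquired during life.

Many will be amplification chimeras, so I need reads joining each breakpoint to a SNP. It is tempting to insist that the deleted haplotype show no reference reads. However, mismapping and mis-clipping disguise real deletion reads, and I would lose around 30% of true events.

After relabeling reads against the clipped consensus, I will require two supporting reads, permit one non-supporting read on the deletion haplotype, and permit no support on the opposite one. Inverted-pair, internal heterozygosity and fin filters come next.

That leniency admits artifacts, so each nucleus needs its own cutoff. I will divide candidates with c supporting reads by positions with c phaseable reads to get T(c), then fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), with nonnegative parameters. Real events make the plateau and errors make the decay. My cutoff is the lowest count where ΣE/ΣT, summed from there upward, is under 0.1. Nuclei with failed fits or no decay go out.

I cannot assume this tolerance suits our fish, so I will compare recovery of phaseable inherited heterozygous deletions with zero and one violation allowed.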